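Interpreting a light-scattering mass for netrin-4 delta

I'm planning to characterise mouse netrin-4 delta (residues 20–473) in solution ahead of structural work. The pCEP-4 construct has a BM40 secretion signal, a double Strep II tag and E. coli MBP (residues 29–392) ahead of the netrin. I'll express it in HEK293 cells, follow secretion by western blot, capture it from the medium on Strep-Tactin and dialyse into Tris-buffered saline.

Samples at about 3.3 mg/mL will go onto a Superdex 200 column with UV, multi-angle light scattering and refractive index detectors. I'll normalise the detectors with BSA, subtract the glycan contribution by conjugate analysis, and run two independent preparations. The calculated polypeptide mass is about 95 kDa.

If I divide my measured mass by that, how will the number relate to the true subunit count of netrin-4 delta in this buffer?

Light scattering combined with concentration gives the weight-average molar mass regardless of shape, and conjugate analysis removes the glycan contribution. Your 95 kDa correctly covers the whole fusion, with roughly 51 kDa of netrin, 40 kDa of MBP and a few more of tags and linkers. MBP would distort the count if it associated or covered an interface, but it is monomeric, and an end-linked partner is unlikely to prevent assembly.

The ratio therefore gives the subunit count directly at the eluting concentration, to within roughly 5–10%. About 95 kDa means a monomer and 190 kDa a dimer, while a clearly intermediate mass that rises towards the peak apex suggests reversible self-association.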